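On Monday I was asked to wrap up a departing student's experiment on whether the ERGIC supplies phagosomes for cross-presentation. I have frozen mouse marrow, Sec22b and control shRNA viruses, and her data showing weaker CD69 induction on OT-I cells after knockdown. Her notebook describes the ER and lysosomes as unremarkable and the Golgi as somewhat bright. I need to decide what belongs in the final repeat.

What else could weaken presentation while leaving those pictures intact? Storage endosomes could have all but disappeared, and she never stained them. They carry insulin-regulated aminopeptidase (IRAP), whose absence makes phagosomes mature early and compromises cross-presentation even when ER proteins arrive.

My priority is therefore IRAP and syntaxin 6, measured against Sec22b within individual cells. I'll use one unsaturated acquisition setup for both viruses, with ten planes minimum. If the cells poorest in Sec22b are also poorest in both markers, I have a competing explanation. If neither changes, I can largely set it aside. LAMP1 should stay flat, and GM130 may rise, which would fit her bright Golgi.

Should the endosomes be missing, I'll give ovalbumin beads for 20 minutes, chase for zero or 40, and run isolated phagosomes through the cytometer. Early LAMP1 and Rab7 with faster ovalbumin loss would resemble IRAP deficiency. Phagosomal calnexin will address ER delivery.

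I mustn't overclaim, since the depletion rests on one unrescued hairpin and causation is unsettled. I'll include resistant Sec22b and see whether endosomes and presentation both recover.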